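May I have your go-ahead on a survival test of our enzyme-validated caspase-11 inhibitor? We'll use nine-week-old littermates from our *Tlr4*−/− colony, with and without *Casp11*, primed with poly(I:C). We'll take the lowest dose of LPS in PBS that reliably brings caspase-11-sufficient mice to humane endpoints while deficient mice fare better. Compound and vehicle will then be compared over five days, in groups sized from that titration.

Strain differences would be the common concern, but you are using littermates. A just-lethal stimulus does raise another question, since marginal responses can depend on several pathways and fail when any is blocked. In ordinary primed mice, this lets a TLR4 antagonist pass for a caspase-11 inhibitor.

For that to happen, though, there must be TLR4 to block, and none of your animals has any. Whatever dose your titration selects will already be lethal without it, and any protection must arise elsewhere. Go ahead with your lowest reliable dose, and compare compound with vehicle as planned.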